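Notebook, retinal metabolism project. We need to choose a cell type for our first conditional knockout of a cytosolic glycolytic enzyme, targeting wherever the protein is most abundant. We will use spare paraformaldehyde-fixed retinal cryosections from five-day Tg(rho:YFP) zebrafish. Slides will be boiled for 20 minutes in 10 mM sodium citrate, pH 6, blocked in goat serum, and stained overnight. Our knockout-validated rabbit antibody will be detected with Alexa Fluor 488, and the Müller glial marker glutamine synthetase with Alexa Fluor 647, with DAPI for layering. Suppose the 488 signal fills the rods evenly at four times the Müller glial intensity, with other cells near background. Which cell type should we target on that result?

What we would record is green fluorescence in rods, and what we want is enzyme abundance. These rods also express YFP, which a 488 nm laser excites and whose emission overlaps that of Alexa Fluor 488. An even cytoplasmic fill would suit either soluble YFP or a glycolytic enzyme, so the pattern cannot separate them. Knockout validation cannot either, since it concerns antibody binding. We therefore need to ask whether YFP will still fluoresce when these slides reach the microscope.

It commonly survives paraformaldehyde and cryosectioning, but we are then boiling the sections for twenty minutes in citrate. Knowing that heat tends to unfold proteins does not establish that this reporter, fixed and abundant in rods, falls to background. We have no image showing that it does. Bright rods would be expected both if the enzyme were concentrated there and if YFP remained, so the proposed result cannot choose between those explanations.

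Nor could we calculate the outcome of the boil. Here we depend on what limited experimental evidence suggests: rod YFP can remain clearly fluorescent after citrate retrieval that extinguishes GFP. That knowledge is qualitative, the cause is unclear, and laboratories have mixed results, so we should look at our own material. Meanwhile, anything from none to all of the rod signal might be reporter, which also prevents us from declaring Müller glia the winner.

We should not commit to rods. We will rank the cells by running the same stain on non-transgenic retina of the same age, where reporter cannot inflate the signal. One boiled Tg(rho:YFP) slide without antibodies, imaged at matching exposure, will check how real that risk is in our line.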